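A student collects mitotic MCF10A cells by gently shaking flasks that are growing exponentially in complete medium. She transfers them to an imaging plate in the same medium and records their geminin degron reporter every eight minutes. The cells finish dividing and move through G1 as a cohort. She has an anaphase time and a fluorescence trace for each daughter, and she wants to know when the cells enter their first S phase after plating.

Question 1. When can the reporter give a misleading entry time, and does that apply here?

Answer. The reporter rises once APC/C-Cdh1 is inactivated, so it is an indirect marker of replication. In the first cycle after mitogen starvation, MCF10A cells begin detectable EdU incorporation roughly an hour after the rise, although that estimate rests on limited evidence. This student's cells came from growing cultures and had mitogens throughout. Collecting them in mitosis makes them synchronous without making them quiescent. They are cycling cells, so she can read reporter onset as approximate S-phase entry in the usual way.

Question 2. How should she calculate the entry times?

Answer. First, she should find the sustained rise that follows each daughter's low G1 signal. Second, she should fit F(t) = a + b·t + c·max(0, t − t0) around its start. The first two terms describe the baseline, and the last adds a slope beginning at onset, t0. She should use the same fitting procedure for every trace. Third, she should subtract plating time from t0 to get time to entry, or subtract anaphase time to get G1 length. Finally, she should summarize the distribution within each replicate. No offset belongs in this calculation, and adding an hour would make G1 appear about an hour too long.

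Question 3. How should she report the result, and how could she confirm it?

Answer. She should state that S-phase entry was estimated from geminin reporter onset in continuously cycling cells. If she wants direct confirmation, she can give a filmed well a 10–15 minute EdU pulse while many cells are entering S phase, fix it immediately, and pair nuclei with traces. She would then bin cells by time since onset, using 20–30 minute bins with ideally over 50 cells each. Median EdU should rise above the reporter-low G1 background close to time zero and stay above it.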